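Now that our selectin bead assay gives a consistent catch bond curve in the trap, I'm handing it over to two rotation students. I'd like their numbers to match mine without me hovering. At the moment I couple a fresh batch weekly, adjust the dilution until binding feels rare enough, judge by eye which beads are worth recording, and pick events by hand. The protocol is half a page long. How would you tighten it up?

Turn each judgment into a number, using your existing data to set the limits. Event picking matters most, so write a script with fixed thresholds and confirm that it reproduces your curve.

Replace "rare enough" with an adhesion frequency, say 10 to 20% over 100 contacts at fixed contact time and force. Define acceptable beads by size, stiffness and baseline noise, and log every rejection. Require at least two binding events before using a bead's lifetimes, since a one-off may be adsorbed selectin pulling off. Check that beads incubated with selectin without the coupling reagent almost never qualify. Each weekly batch should pass an EDTA control, below about 3% adhesion, and match your lifetime at one reference force.

Have one student write the expanded protocol while watching you, including example traces, and the other test it unaided. Then all three of you measure the same coded batch at three forces spanning the peak. Once they agree within your own daily scatter, leave them to it.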